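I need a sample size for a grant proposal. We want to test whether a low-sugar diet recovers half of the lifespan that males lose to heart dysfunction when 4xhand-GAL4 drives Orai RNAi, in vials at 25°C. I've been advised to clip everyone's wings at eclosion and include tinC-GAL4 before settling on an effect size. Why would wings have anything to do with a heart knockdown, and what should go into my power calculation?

This knockdown leaves many adults with blistered or torn wings, and carrying them causes much of the early death in males. The likely reason is failure of the wing hearts, small pumps needed for wing maturation that express hand but not tinman. Flies with damaged wings may then get stuck. Alternatively, knockdown in hemocytes or nephrocytes may add to the damage or leave flies too frail to cope with it. The mechanism is unsettled, but clipping removes wing-dependent deaths either way.

For your calculation, expect clipping to remove more than half of the deficit and leave roughly 12 days. Recovering half means a gain of about six days, so powering on the winged deficit would leave you with too few flies.

Clip knockdowns and controls at eclosion on both diets. Because clipping does not prove the remainder cardiac, budget for the same groups with tinC-GAL4, which spares the wings, and measure each deficit against controls matched for driver and diet. Power the 4xhand-GAL4 experiment to detect a six-day narrowing of the gap between knockdowns and controls.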